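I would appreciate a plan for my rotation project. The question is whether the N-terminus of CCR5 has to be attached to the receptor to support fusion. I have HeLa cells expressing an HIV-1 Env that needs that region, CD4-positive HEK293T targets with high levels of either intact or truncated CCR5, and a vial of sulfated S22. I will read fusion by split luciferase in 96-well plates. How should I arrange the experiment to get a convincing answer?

Put the S22 in, at 200 μM, at the same moment that you combine the cells, and keep it there through 2 h at 27°C. Then give the plate 2 h at 37°C and read it.

With at least one HIV-1 Env, this produces several times the fusion of a direct 37°C coculture with peptide, approaching what intact CCR5 gives. You may be tempted to let the cells settle together and add S22 half an hour before warming, but that works only about as well as skipping the hold. You could then wrongly conclude that the detached segment barely functions.

Include truncated-receptor wells without peptide, intact-receptor wells and wells without Env. Run a duplicate plate straight at 37°C, with the same dose and controls, to learn whether your own Env benefits. Keep the hold in later repeats if it clearly raises the peptide-dependent signal, and drop it otherwise.

If S22 reproducibly lifts fusion above the matching no-peptide wells, report that the N-terminus can work as a separate peptide, and state the schedule you used.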